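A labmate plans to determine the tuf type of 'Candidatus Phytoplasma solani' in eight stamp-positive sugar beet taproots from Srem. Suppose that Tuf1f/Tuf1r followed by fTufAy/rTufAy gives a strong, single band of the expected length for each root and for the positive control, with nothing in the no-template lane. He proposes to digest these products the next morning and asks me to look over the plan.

His plan is sound. The concern with this assay in the region's sugar beets is that nearly half of infected taproots can be expected to give too little product to type. Such samples need another amplification, using fusAF1/tufBR1 and then fusAF2/tufBR1. Here all eight have a clear band and the controls behave properly, so there is nothing to recover. The assay's failures on other roots do not make a good product less suitable for typing, and two more rounds of PCR would only cost time and extract.

He should take two aliquots of each product and digest one with HpaII and the other with TaiI. The fragments should be separated on 8% polyacrylamide, with tuf-a, tuf-b and tuf-d references treated in the same way. Matching both patterns will assign each root to one of those types. Any tuf-b result should be reported simply as tuf-b, since splitting it into tuf-b1 and tuf-b2 takes sequencing. I recommend that he digest the existing products in the morning as proposed.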